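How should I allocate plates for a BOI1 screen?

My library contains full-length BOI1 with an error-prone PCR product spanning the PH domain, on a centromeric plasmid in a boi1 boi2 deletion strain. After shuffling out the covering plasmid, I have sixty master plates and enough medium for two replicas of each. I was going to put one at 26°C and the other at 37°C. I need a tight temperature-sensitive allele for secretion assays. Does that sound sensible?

With only one warm replica of full-length Boi1, use 35°C. If you can pour more plates, run 26°C, 35°C, and 37°C together.

Boi1 with mutations near its predicted lipid pocket can fail at 35°C and still grow fairly well at 37°C. The suspected cause is that hotter cells make more PI(4,5)P2, which props up the damaged domain. Those colonies would pass both of your plates, and no amount of retesting your hits would bring them back.

Check the incubator with a separate thermometer, score at two days, and pick colonies that grow cool but fail warm. Spot them next to wild type at 26, 30, 35, and 37°C. If growth returns at the top, confirm it and keep the strain. Do your secretion assays wherever that allele grows worst, since a habitual shift to 37°C could hide the defect.

Redo the series if you integrate the allele or trim it to the PH domain. Also, the preference for 35°C rests on a few related alleles in one background, so use both warm temperatures for other genes.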